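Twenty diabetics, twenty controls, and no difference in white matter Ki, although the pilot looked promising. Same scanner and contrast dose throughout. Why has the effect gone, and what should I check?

Most likely the pilot overestimated the effect. White matter Ki is close to the noise floor, and small pilots that look promising often do so partly by chance. Twenty per group gives 80% power only for a difference of about 0.9 standard deviations, so first calculate the confidence interval for your difference. If it includes an effect you would care about, the study is inconclusive.

Next comes measurement variation, since signal drift can rival the leakage even on one scanner. Plot Ki against scan date, marking services and upgrades, and run the pilot through the current pipeline. If its effect disappears, processing is responsible. Then, blind to group, inspect motion and input curves, use individual T1 and haematocrit values, and exclude the first pass from the Patlak fit. A few scans without contrast will show how much apparent Ki drift produces.

The cohorts may also differ. Compare diabetes duration, HbA1c and lesion burden with the pilot, and check the controls for hypertension and prediabetes. Analyse normal-appearing white matter separately from lesions, adjusting for age and blood pressure.

Ki also combines permeability and vessel surface, so fewer but leakier vessels could leave it unchanged. This may not apply to your patients, so compare plasma volume (vp) between groups and report the Ki difference with and without vp as a covariate. Wider vessels hold more plasma per unit surface, so even a null adjusted result doesn't exclude higher permeability.

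If all that holds up, report the estimate and interval, labelling any subgroup findings exploratory. Size the next study from your present variance: detecting half a standard deviation takes about 64 per group. Scanning for 15 to 20 minutes, if you don't already, will also improve precision.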